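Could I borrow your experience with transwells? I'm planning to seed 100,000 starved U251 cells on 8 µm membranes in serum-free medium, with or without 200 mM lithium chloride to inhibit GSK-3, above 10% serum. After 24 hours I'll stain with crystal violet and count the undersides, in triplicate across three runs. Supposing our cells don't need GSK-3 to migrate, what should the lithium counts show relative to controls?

To be counted, a cell has to survive, attach, squeeze through a pore and stay on the underside during staining. Independence from GSK-3 only predicts equal counts if lithium leaves all those steps intact.

The concentration is what stops me. Lithium is usually used at about 10–20 mM for this purpose. At 200 mM it adds roughly 370 mOsm/kg, more than doubling the medium's osmolality. Freshly seeded, starved cells will shrink, round up and attach poorly, and many will probably die from the combined osmotic stress and lithium toxicity. Those cells will be rinsed off or swabbed from the top, looking exactly like cells that failed to migrate.

Could diffusion rescue them? If lithium is only in the insert, typical volumes would eventually dilute it to roughly 30–50 mM. But that takes hours, so the cells meet the worst conditions just when they need to attach, and even the final concentration is stressful.

I therefore expect lithium counts far below controls, possibly near zero, even though your cells don't need GSK-3. I would check whether 200 was meant to be 20, then use 10–20 mM in both chambers alongside equimolar NaCl, with attachment and viability measured in parallel at 24 hours. Under those conditions, counts close to controls would be the expected result.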